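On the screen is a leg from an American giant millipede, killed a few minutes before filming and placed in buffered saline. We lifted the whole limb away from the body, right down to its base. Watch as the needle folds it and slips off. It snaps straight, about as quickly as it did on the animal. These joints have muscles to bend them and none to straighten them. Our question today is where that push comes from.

Cut off the coxa, that little basal segment, and give the leg the same bend again. You may have been ready to say "elasticity," but taking away the body removed only the body's pressure. A narrow coxa can keep the hemolymph inside, and then your needle is squeezing something like a water balloon. If the snap turns into a creep lasting seconds once the coxa is gone, suspect the fluid.

Now trim down to one joint, with half a segment left open on either side. If it stays folded, you can say that extension probably comes mainly from pressure made inside the leg by bending. If it leaps back, you have evidence for a spring, so cut the ventral membrane, leave the dorsal hinge, and see whether the movement disappears. A stone centipede can give you the same opening movie using just such a membrane, which is why you test every species.

Few animals have been examined this way, and scissors do damage. To be sure, control the pressure yourself and measure torque at several angles.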